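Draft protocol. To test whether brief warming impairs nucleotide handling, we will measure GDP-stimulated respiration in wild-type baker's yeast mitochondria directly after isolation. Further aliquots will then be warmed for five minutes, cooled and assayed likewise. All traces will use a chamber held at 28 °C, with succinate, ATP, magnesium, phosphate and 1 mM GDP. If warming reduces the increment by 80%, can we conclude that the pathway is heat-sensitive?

Comments. Assay temperature would ordinarily be a concern, but the chamber is the same for every aliquot. However, the reference occupies a unique position at the head of the queue. Any change that happens once, early on, will be credited to whatever treatment follows.

Your unwarmed reference can show about 2.3-fold stimulation, while later aliquots give about 1.25-fold for hours without any warming. That alone cuts the increment by about 80%, so the result would not establish heat sensitivity. Shuffling the order would only reassign the large response. Revise as follows.

1. Run an untreated GDP trace first, report it separately, and log all times since isolation.
2. Starting 15–30 minutes later, repeat unwarmed traces until two consecutive responses agree within normal repeatability. Calculate each as the rate after GDP minus its own baseline.
3. Interleave warmed and unwarmed aliquots in balanced order, and compare only these, setting replication from the plateau's scatter.
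4. End with an unwarmed aliquot to verify that the plateau persisted.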